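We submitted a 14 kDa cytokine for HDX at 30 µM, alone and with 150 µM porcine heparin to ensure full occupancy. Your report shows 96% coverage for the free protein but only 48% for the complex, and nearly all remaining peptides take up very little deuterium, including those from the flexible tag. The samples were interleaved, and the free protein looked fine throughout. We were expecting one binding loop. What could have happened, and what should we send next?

Most likely, there was too much full-length heparin. Long chains bind several proteins each and may have bridged your cytokine into aggregates, which would explain both the lost peptides and the protected tag. Even equimolar heparin can do this, so we'd retry with protein in excess. Heparin may also be hindering digestion, but that alone wouldn't explain the low uptake. These data can't locate the binding loop.

Please send:

- About 200 µg of unmixed protein at 30 µM, with matching buffer containing 150 mM NaCl.
- Your porcine heparin, which we'll try at 6 and 15 µM (five and two proteins per chain).
- About 1 mg each of size-defined dp6 and dp8 heparin, which bridge much less.
- SEC or DLS results at those ratios and with 1, 2 and 5 equivalents of the fragments, alongside the original mixture. Protein loss after spinning is a quicker check, though it misses soluble clusters.

Limiting heparin doesn't work for every protein, so we'll pilot with labeling of 30 seconds or less, when partial protection shows best. We'll choose the least heparin giving localized protection and good coverage, and check that the tag exchanges normally. If everything aggregates, we'll try lower protein concentration or fondaparinux.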